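Agreement in one measurement does not make two things identical, although it often gets them recorded under one name.

In plants with several related genomes, a PCR meant to detect an uninterrupted gene can copy a relative once insertions disrupt both true copies. The product has the usual length, so the intact gene seems to be present when it is gone.

In drug formulation, a new crystal form can share a Raman spectral band with the melted drug. Judged on that band, it is recorded as amorphous, and it takes the wider spectrum or a test of crystalline order to reveal the mistake.

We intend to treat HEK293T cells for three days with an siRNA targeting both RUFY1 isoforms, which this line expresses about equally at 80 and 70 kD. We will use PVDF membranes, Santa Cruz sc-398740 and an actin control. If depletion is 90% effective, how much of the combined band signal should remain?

Answering 10% assumes that size establishes what each band contains. Compare the parts:

- **The single measurement** is product length, Raman position or gel mobility.
- **The presumed source** is the intact gene, amorphous drug or short RUFY1.
- **The alternative** is a related gene, another crystal or a cross-reacting protein.

Suspect that more than 10% will remain, making a good siRNA look poor. A constant foreign band supplying half the starting signal would leave 55%.

In HeLa, this antibody's 70 kD band survives knockdown and is non-specific. That needs rechecking in HEK293T, so measure the bands separately in control and depleted lanes. If the lower one persists while the upper collapses, quantify only the 80 kD band and call it long-isoform RUFY1. That omits roughly half the RUFY1 in this line, so obtain a total with an antibody validated for both isoforms.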